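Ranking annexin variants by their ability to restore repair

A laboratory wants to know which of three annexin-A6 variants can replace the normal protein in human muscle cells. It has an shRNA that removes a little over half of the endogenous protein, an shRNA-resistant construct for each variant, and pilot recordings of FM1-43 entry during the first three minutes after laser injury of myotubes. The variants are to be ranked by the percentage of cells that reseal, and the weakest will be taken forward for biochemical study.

Base the ranking on how many wounded myotubes are gone an hour after injury. Incomplete depletion can leave about half the dye curves creeping upward or leveling off very high. Counting only obvious failures may shrink the apparent defect, making a poor variant look adequate.

Plate on gridded glass and check fusion. Annexin loss can block it, in which case deliver the shRNA about eight hours into differentiation. Verify depletion in myotubes by immunofluorescence. Photograph and number targets and unwounded neighbors, then wound about one square micrometer in 2 mM calcium at a dose most controls survive. Record the dye and revisit each square at one hour.

For each construct, divide missing wounded cells by all wounded cells, using about 100 cells over five independent experiments. Compare with knockdown alone, wild-type rescue and scrambled shRNA, and list repaired, unrepaired and undetermined traces alongside.

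Experience differs between laboratories, so validate the endpoint before ranking. Neighbors should stay attached, remaining cells should prove alive with a viability dye, and clearly unrepaired traces should predict loss.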